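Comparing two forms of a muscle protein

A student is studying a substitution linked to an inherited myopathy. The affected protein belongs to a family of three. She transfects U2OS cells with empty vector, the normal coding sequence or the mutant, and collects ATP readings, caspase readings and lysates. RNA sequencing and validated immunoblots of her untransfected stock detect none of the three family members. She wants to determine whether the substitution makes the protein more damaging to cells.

Compare mutant and wild type directly, at matched expression. Blot the lysates first, because a construct that accumulates to a higher level can look more toxic for that reason alone. If the bands differ, adjust the plasmid amounts and repeat, keeping total DNA constant with empty vector. Divide each ATP and caspase reading by the vector value from the same run, then test the difference between constructs across independent transfections.

This comparison can mislead when the host lacks the protein but makes a paralog with the same function. Extra wild type may then raise their combined activity enough to kill cells, so that a harmful mutant looks no worse. Such a host calls for testing every construct with and without paralog knockdown. The student's cells, however, express neither relative. She has nothing to deplete, and her three conditions are sufficient.

Greater death with the mutant supports a toxic gain of function. If both forms kill equally, she should titrate expression before interpreting the tie. Any conclusion about the myopathy needs confirmation at endogenous levels, ideally in patient cells and corrected controls.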